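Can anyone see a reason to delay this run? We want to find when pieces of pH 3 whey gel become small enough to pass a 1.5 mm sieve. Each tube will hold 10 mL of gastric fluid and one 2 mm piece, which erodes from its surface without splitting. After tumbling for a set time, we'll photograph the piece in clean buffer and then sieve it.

Best answer: You are moving a sample into fresh liquid before sizing it, which can mislead if the transfer separates things that were joined. In a tube full of sticky pH 3 whey mince, fragments probably form clumps that outlast tumbling and sit on the sieve. Diluted images then understate their effective size, so those digests should be photographed undisturbed first.

A clump needs at least two pieces, though, and each of your tubes contains only one throughout. The object in your photograph is the same one that reaches the mesh.

Run it as planned. Photograph each piece beside a scale, calculate its equivalent diameter as 2√(area/π), and record whether it passes. Use several tubes per time point, and plot the proportion passing against time.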